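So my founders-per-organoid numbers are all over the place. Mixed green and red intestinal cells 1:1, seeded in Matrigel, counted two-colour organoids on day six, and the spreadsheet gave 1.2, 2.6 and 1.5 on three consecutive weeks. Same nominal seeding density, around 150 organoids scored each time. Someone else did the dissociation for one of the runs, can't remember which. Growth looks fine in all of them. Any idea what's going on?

My best bet is that the dissociation changed how much the cells clumped. Your values imply roughly 13%, 67% and 29% mixed organoids under a simple model, far beyond sampling noise with 150 scored. In order, I'd consider these:

1. Clumping differed between runs. Aggregates formed after mixing raise the estimate, while undigested single-colour fragments hide founders and lower it, so 2.6 isn't necessarily the bad run. Standardise digestion and trituration, add DNase, strain through 20 to 40 µm, and mix the colours just before embedding.
2. Neighbouring organoids fused. Viable density can vary despite equal counts, and cells settle if the gel sets slowly. Count live cells, use prewarmed plates and invert the domes while they set.
3. The colour ratio or scoring shifted. Even with a 1:1 mix, one colour may establish better, making mixed organoids rarer and lowering the estimate. Check that green-only and red-only organoids were about equally common each week. If not, fit founder number and colour share together from each run's green-only, red-only and mixed counts. Also rescore the images blind, excluding overlaps and autofluorescent lumens.

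Next time, have both people dissociate the same material and seed at your usual density and a quarter of it. Image marked fields just after seeding, then daily. Clumps on day zero point to preparation, while mixing that appears later and falls with dilution points to fusion.

Aim for over 90% singlets, with 10 µM Y-27632 for the first two to three days. If numbers still wander, sort live singlets. I wouldn't average the three existing runs.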